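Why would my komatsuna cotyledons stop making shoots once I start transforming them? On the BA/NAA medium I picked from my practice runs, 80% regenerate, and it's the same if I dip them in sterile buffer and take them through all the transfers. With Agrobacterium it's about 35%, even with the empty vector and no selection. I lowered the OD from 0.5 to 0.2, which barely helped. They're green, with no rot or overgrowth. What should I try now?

Your controls point to infection itself suppressing shoot formation. This is common in Brassica rapa, even in explants that stay green, and probably reflects a defence and ethylene response. Lowering the OD often does little because the bacteria multiply during co-cultivation.

First, retune the NAA on inoculated cotyledons. You chose your medium without Agrobacterium, and infected tissue can need more auxin. Try normal, double and four times NAA at your usual BA. To counter ethylene, add filter-sterilised silver nitrate at 5 mg/L to the cooled medium for every step after co-cultivation, and seal with micropore tape. If you already use silver, compare 5 and 10 mg/L.

Also try germinating the seed on 50 µM tenoxicam, which dampens plant defences. Leave it out of later media, as it doesn't seem to help from co-cultivation onwards. It can give roughly a third more shoots in Chinese cabbage, the same species, but is unproven in komatsuna, so compare it with solvent alone.

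If the buffer controls skipped the antibiotic that clears the bacteria, check that before anything else, because cefotaxime can inhibit Brassica regeneration. Timentin at 200 to 300 mg/L is usually gentler. If they had the same antibiotic and acetosyringone, both are cleared.

I'd test this in one empty vector experiment without selection, using the three NAA levels with silver on both tenoxicam and solvent seedlings, plus your current medium as it stands, both inoculated and mock treated. Use about 30 explants per treatment over three plates, all from one sowing, and score the proportion with shoots and shoots per explant at about four weeks. Recovery with silver alone points to ethylene, while further gains with NAA point to hormone balance. Use four or five day old seedlings and dip only the cut petiole, keeping about 2 mm of it and excluding the apical bud.

If none of these helps, try double BA, or preculture for two days and limit co-cultivation to two days at 22 °C, then try another strain or cultivar. Check transient GUS or GFP as you go, since gentler infection can restore shoots at the expense of DNA delivery. Meanwhile, 35% is workable, so keep your real constructs going with two or three times as many explants.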